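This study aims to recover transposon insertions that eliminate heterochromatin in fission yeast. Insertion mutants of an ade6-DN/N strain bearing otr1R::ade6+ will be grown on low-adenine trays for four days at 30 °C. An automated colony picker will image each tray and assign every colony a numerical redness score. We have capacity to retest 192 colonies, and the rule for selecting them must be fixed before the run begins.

Colonies will be ranked by closeness to clr4∆. Each tray will include marked areas of the parent and of clr4∆ carrying ade6-DN/N. We will calculate the absolute difference between each colony's redness and that tray's clr4∆ median, then pick up to 192 with the smallest differences, staying within the control's range.

We will not select for minimum redness, because the color of full heterochromatin loss varies with the endogenous allele. It approaches white with ade6-m210 but is plainly pink with ours. Paler colonies may carry chaperone or transcription defects, or may have stopped making pigment, as happens when ade5 is silenced. They will be logged as a separate class.

Support for this rule is qualitative and inconsistent between laboratories. A pilot tray will therefore check that our clr4∆ is pink and that the camera separates it from the parent.

Picks will be restreaked and tested for tlh RNA to distinguish general defects from RNAi defects. A confirmed hit must have background H3K9me2 at dg and tlh, normalized to act1. We assume no particular confirmation rate.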